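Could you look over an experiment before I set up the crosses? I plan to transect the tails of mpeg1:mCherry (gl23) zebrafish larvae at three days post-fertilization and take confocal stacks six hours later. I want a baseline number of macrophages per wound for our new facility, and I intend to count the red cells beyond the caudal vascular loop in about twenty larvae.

Your count rests on one red reporter, and that line also labels some neutrophils, so your baseline would be too high. Cross it to the neutrophil line mpx:GFP (i114) and image both channels through the whole tail. At six hours, expect roughly one in seven labeled wound cells to carry both colors. Inspect individual slices, and call a cell a neutrophil when red and green evenly fill the same outline. Red cells holding only green inclusions stay with the red-only cells. Use that red-only count as your macrophage baseline.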